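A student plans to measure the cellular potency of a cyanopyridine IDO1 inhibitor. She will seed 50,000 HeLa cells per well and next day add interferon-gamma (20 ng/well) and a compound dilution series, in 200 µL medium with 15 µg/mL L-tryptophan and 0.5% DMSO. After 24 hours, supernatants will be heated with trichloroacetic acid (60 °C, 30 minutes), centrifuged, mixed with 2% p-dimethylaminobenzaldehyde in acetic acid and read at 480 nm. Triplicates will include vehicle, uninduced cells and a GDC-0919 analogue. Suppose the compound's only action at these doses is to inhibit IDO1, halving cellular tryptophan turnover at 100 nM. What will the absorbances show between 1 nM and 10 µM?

Interferon-gamma induces IDO1 in HeLa cells, and the enzyme oxidises tryptophan to N-formylkynurenine. Heating with trichloroacetic acid precipitates protein and hydrolyses this product to kynurenine, which reacts with p-dimethylaminobenzaldehyde to give a yellow product absorbing at 480 nm. Absorbance above the uninduced background therefore tracks the amount of tryptophan converted over 24 hours.

Fewer living cells would also make less kynurenine, so toxicity or slowed growth can resemble enzyme inhibition in this assay. That would require an additional action of the compound, however, and here its only action at these doses is on IDO1. Interferon and DMSO are the same in the treated and vehicle wells, so their effects on growth cannot create a dose response. The fall in colour can be read as IDO1 inhibition.

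The absorbances will decrease along a sigmoid curve when plotted against log concentration. Taking induced vehicle wells as 100% and uninduced wells as 0%, and assuming a Hill slope near one, the remaining signal will be roughly 99% at 1 nM, 90% at 10 nM, 50% at 100 nM, 10% at 1 µM and 1% at 10 µM. The highest doses will approach the uninduced reading, which is above zero because the medium and reagent contribute some colour. A fully inhibitory dose of the GDC-0919 analogue should reach about the same floor. A four-parameter fit should give a cellular IC50 of about 100 nM.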